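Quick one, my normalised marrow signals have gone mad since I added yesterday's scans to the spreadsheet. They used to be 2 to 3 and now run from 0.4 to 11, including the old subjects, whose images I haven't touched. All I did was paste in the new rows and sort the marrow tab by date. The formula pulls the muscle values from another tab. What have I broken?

The sort has almost certainly paired your marrow values with other subjects' muscle values. The marrow rows moved, but the formula still finds muscle by row position. Click an old subject's formula and see whose muscle it points to.

Save a copy, then undo the sort or restore the previous version. Give each scan a unique ID on both tabs (subject plus date) and match on that. With IDs in A and signals in B, use =B2/XLOOKUP(A2,Muscle!A:A,Muscle!B:B). Make sure yesterday's muscle values are there too. The old ratios should return to 2 to 3 and survive future sorts.

If they don't, you may have sorted only some columns, separating signals from IDs, so rebuild from the earlier version or your original exports.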